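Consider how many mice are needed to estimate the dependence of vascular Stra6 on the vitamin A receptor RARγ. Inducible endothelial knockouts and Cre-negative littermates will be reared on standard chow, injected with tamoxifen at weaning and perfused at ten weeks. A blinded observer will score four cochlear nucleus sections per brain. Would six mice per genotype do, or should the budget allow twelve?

Replication helps only if the endpoint reflects the intervention, and here the intervention follows a long exposure that the design ignores. Living cells are changed by where they have been, often invisibly. Rat insulin-producing cells left for about a week without serum remain alive but, for unknown reasons, no longer divide when given glucocorticoids. Extra wells cannot rescue that test.

For these mice, the overlooked exposure is dietary vitamin A before weaning. It induces Stra6, much of which is still there seven weeks after tamoxifen, probably as previously made protein. Twelve mice would merely give a more precise underestimate of dependence.

Spend the budget on litters in which deletion precedes induction. Start vitamin A-free feeding at embryonic day 14 and maintain it past weaning, following the pups' growth. Give all pups 2 mg tamoxifen daily for three days at four weeks, and restore 14,000 IU/kg vitamin A at five. Controls recover by collection at six weeks. On this schedule, plan for six or seven mice per genotype, scoring strong and weak staining separately.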